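What does your quality filter throw away? In bacterial nanopore sequencing, the program Clair3 labels some real mutations as mixtures of two alleles, for unknown reasons. Its strict mode expects one allele and silently deletes them, so isolates can appear more closely related than they are.

In brain imaging, accepting only those inhibitory synapses that stain for the marker gephyrin seems equally prudent. But genuine synapses with no detectable marker are especially common on cell bodies, whose share therefore reads low. In each case, a description of the typical positive has become a requirement for all positives.

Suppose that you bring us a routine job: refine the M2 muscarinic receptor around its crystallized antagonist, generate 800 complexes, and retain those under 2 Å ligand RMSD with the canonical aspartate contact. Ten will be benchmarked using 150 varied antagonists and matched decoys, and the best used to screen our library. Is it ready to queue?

Your RMSD and contact criteria act like the single-allele and marker requirements, and the exposed class is good pockets holding oddly placed ligands. A flipped pose, or one missing the canonical contact, can yield the best screening model, probably by making space for other chemotypes. Near-native models can do worse than the unrefined crystal. Your benchmark would reveal neither outcome.

We would ask you to replace the pose filter first. Shortlist about 25 complexes using docking and protein-quality scores, normalized and equally weighted. Group them by interaction fingerprint into a handful of clusters, and submit the best scorer from each, counting singletons. Fingerprints provide variety but cannot name the winner, so benchmark every representative, add the crystal as a competitor, and reserve some antagonists for confirmation.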